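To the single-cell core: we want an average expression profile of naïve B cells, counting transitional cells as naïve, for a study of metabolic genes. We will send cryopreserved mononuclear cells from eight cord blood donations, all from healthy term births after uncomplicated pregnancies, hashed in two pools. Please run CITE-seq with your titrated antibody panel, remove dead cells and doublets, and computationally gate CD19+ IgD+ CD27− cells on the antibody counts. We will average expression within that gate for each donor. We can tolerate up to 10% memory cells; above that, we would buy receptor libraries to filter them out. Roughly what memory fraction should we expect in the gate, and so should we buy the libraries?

The case for receptor libraries rests on memory cells that retain IgD while lacking CD27, since these would pass the gate. Such cells exist in adults and can become substantial with age or chronic immune stimulation, although reports disagree on how much of the adult gate they make up. This material, however, starts in healthy term newborns, who have had little antigen exposure or germinal centre activity. Their circulating B cells are overwhelmingly transitional and naïve, and both count as wanted. An unrecognised congenital infection could alter one donation, but nothing in these histories makes that likely.

Freezing, thawing and dead-cell removal come next. They may preferentially discard fragile transitional cells, but cannot plausibly turn a rare contaminant into a large one. Even if memory cells began at 2%, and all survived while half the wanted cells were lost, they would reach only about 4%.

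During staining and washing, weak CD27 labelling could let some positive cells fall into the negative gate. The panel is titrated, though, and CD27-positive cells are usually only a few percent of cord B cells, not all of them true memory. Switched cells would also have to be miscalled as IgD-positive. Maternal blood introduced at collection could supply adult memory cells, but it is normally a tiny contribution, and the gate would reject most of those. Pooling adds only other cord samples, so a hashing error introduces no new source of memory.

Finally, the retained cells are averaged by donor. Resting memory cells do not carry enough extra RNA to dominate that average, and RNA-rich plasmablasts fall outside the gate. Receptor sequencing would find almost uniformly unmutated, unswitched sequences and remove very little.

Expect about 1% memory cells or fewer within the gate, and at most a few percent in any donor. I am confident this is well below your 10% tolerance. Do not buy the receptor libraries; run the experiment as proposed.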